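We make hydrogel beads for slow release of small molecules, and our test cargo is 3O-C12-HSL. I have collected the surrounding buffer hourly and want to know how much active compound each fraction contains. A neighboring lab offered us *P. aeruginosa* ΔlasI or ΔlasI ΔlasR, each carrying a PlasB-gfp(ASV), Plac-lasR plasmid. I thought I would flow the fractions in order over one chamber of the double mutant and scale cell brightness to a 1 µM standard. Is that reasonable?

Ask for the ΔlasI strain, whose chromosome still encodes LasR. The plasmid copy can be effectively silent in this species, which would make good beads appear to release nothing. The double mutant is suitable only if it passes a side-by-side test with ΔlasI, using solvent and 1 µM signal for about six hours.

Assay every fraction on a separate batch of uninduced, growing cells. The tagged GFP may need some six hours to fall by half, so a shared chamber could make a brief burst look like sustained release. Follow weak and strong standards for at least six hours to select one reading time.

Replace the single standard with a full curve in matching buffer. Brightness is not proportional to concentration, and 1 µM may be either saturating or well short of it. Cover 1 nM to at least 10 µM in logarithmic steps with a solvent blank, establish the plateau, and add closely spaced standards near half-maximum. Dilute fractions into that region, check growth, and multiply each interpolated concentration by its dilution factor.

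Labs have had differing results with such sensors, so verify the host and timing before spending your fractions.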